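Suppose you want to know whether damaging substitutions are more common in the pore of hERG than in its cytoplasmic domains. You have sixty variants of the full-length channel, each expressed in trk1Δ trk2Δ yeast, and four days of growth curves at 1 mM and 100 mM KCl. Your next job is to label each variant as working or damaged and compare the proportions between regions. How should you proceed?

First find a potassium concentration at which normal hERG outgrows empty vector. Its contribution to uptake is small, so expect everything to fail at 1 mM and everything to grow at 100 mM. Neither condition can reveal a regional difference. Run both controls through a series from 0 to 100 mM, closely spaced around 5–10 mM. Choose the largest reproducible gap in growth rate while empty vector remains nearly flat. Not every laboratory finds the same window, so verify yours, including a known inactive allele. Then regrow the sixty variants there and count.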